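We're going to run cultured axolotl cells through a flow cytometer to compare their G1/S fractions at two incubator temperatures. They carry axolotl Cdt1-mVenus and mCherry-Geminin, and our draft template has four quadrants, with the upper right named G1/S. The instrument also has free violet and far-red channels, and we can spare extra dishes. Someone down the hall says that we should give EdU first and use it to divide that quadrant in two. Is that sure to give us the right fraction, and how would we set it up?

It is workable, but not certain. In cultured axolotl cells, this reporter shows both colors at G1/S and again from G2/M through mitosis, so your quadrant can hold two populations. The split rests on the premise that G2/M cells have recently copied their DNA and G1/S cells have not detectably begun. Results differ between labs, so start by finding out whether you need it.

1. Stain a spare dish with DAPI and look at early mitoses under a microscope. On the cytometer, gate single cells and compare DAPI in double-positive and mVenus-only cells.
2. If early mitoses show only mCherry and the double-positives have near-G1 DNA, keep your template. If early mitoses show both colors, or some double-positives have twice the DNA of mVenus-only cells, continue. If you cannot tell, name the quadrant "G1/S or G2/M."
3. Give EdU for long enough to span G2 plus M. A brief pulse would leave G2/M cells unlabeled, and you would still count them as G1/S. Try 24 hours first, with a coverslip culture alongside at each temperature.
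4. Fix the cells, detect EdU with a far-red click kit suitable for fluorescent proteins, and add DAPI. Set the EdU gate with cells that received none.
5. Confirm at both temperatures that mitoses on the coverslips and most mCherry-only cells are labeled. If mitoses are unlabeled, first try a longer pulse. If many mVenus-only cells are labeled, try a shorter one that still covers G2 plus M.
6. Call unlabeled double-positives G1/S. Call labeled ones probable G2/M, since early S cells and labeled daughters can fall there too, and confirm them by doubled DNA content.

For each dish, multiply the fraction of cells in the upper right quadrant by the unlabeled share of that quadrant. Compare those products between your two temperatures.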